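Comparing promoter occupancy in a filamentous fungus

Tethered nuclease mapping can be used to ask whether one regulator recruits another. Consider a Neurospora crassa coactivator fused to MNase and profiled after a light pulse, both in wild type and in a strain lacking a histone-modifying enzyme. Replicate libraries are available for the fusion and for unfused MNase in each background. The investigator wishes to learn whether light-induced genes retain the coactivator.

A quick fusion-to-control ratio may show a loss where none occurred. Mutations can alter the expression of unfused MNase and its access to DNA, and depth scaling does not reliably remove these effects. A k-fold rise in the control alone lowers log2 enrichment by log2(k).

Begin with western blots of both proteins and an overlay of scaled control profiles. A genotype difference in either calls for an internal reference. Accessible, unbound transcription end sites serve because they undergo the same digestion as promoters.

1. Sum each gene's signal over the 500 bp upstream of its start site, respecting strand (U).
2. From the same library, sum the 500 bp centered on its end site (T).
3. Convert to counts per million and average concordant replicates.
4. Compute E = log2(U/T), then subtract wild-type E from mutant E.
5. Present E for unfused MNase separately. It should be similar across genotypes and well below the wild-type fusion.

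The approach fails if the coactivator binds gene ends or the mutation selectively changes their accessibility. Evidence is limited to yeast gene sets, so confirm important conclusions by ChIP.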